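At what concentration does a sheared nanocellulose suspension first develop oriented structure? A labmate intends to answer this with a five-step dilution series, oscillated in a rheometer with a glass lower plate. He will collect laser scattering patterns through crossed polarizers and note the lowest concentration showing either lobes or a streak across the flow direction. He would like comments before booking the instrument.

Most people would take one empty-cell picture and trust whatever survives its subtraction. However, the apparatus can make its own cross-flow streaks, present at some lower-plate angles and missing at others. He could end up assigning structure to a dilution that has none.

He should first photograph the unloaded cell around an entire revolution, matching the experiment's beam position, polarizers, exposure and gain. Any streaks could reflect dirt, scratches or stress birefringence in the glass, and cleaning would help only with the first. After trying cleaning or a clear plate position, he should repeat the revolution and see whether one sample's pattern has changed.

Leftover streaks can be masked at the widths seen in the blanks, at the cost of real signal there. He should state those angles and hold the mask and scattering-vector band constant.

Four lobes survive masking in concentrated cellulose nanocrystal suspensions under large oscillations, but in dilute ones they may be obscured, faint or missing. He should report the lowest concentration with all peaks reproducibly identifiable, and call those below it unresolved.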